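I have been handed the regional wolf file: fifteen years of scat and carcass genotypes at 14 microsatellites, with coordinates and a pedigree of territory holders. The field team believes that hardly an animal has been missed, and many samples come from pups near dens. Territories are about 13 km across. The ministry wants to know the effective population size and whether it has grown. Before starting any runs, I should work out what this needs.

My habit would be to remove close relatives over a generous distance, say 25 km, since fewer siblings should mean a higher sibship estimate of effective size (Ne). In a near-census, that can backfire: going from 10 to 25 km can cost a third or more of the estimate. Perhaps it deletes neighbouring breeders, or perhaps smaller samples give lower estimates with so few markers. The evidence is narrow and the cause untested, so I need my own checks.

First I will split the records into five-year generations. I will simulate pairs of known kinship from our allele frequencies to set a first-degree threshold, probably near 0.45. Then comes the choice that matters most: I will drop one member of such a pair only when they lie within about one territory, 13 km.

I will run COLONY's full-likelihood method with a mating system that fits the pedigree, keeping sample size of the same order as Ne. I will repeat at 10 and 25 km and report every estimate with its sample size. Random subsamples of matching size will help show whether numbers alone explain any fall. Differences between cutoffs tell the ministry nothing about growth.

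My benchmark is Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults, and k and V are the mean and variance of lifetime offspring that establish territories, from completed lives only. I will favour the distance that tracks it across periods, using each period's final years if numbers were rising. Where the pedigree is too patchy, the pack count is a rough substitute for European wolves like ours.

Finally, I will estimate Ne from linkage disequilibrium within genetic groups, each fitting inside a radius of twice the local mean dispersal distance, because pooling biases it downward. If FST is below about 0.2, I will sum these and look for rough agreement with COLONY.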